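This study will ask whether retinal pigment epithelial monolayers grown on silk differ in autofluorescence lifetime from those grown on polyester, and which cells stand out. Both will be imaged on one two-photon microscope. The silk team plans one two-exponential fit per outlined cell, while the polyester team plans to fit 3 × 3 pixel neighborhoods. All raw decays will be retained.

A quick comparison could credit silk with a difference created by analysis. In healthy native epithelium, whole-cell fits give longer mean lifetimes than neighborhood fits, which might reflect better sampling of late photons. Findings vary between labs, so we will process pilot recordings both ways and test repeatability between half-recordings. Both groups will then receive identical whole-cell fitting at similar photon counts. Component lifetimes and weights will be reported as image averages. Unless fitted values also prove repeatable, we will identify unusual cells by their phasor coordinates, each decay's normalized cosine and sine sums at the laser repetition frequency.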